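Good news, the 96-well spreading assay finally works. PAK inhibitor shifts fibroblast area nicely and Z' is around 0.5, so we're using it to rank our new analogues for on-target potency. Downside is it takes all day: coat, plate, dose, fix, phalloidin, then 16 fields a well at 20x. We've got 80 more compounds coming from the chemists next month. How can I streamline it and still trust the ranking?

I'd cut the imaging first. Cell area rarely needs 20x, so try four fields at 10x, which cover the same area, aiming for at least 200 cells per well. Test this by reimaging an existing plate and checking that Z' and the potency order hold. At 0.5, you have little margin to lose.

Next, coat plates in batches the day before, dose from prepared dilution plates, and combine permeabilisation, phalloidin and Hoechst in one 30-minute step. Fixed plates keep for several days at 4 °C, so imaging can run overnight. Keep the spreading time exact by staggering plates.

Screen all 80 at three concentrations in duplicate, about seven plates, then run eight-point, threefold curves on the best 15 to 20 on three separate days. If the chemists need an IC50 for everything, go straight to curves. Include DMSO and maximal-effect wells on every plate, plus a reference curve in each run, and treat differences under about threefold as ties.

The bigger risk is that area doesn't establish on-target potency, since toxicity or hitting other kinases also changes spreading. Flag wells with falling nuclear counts, and include an inactive analogue if you have one. Before the new compounds arrive, check that about ten existing analogues rank similarly by phospho-PAK1/2 (Ser144/141). If they don't, rank by phospho-PAK and keep spreading as the secondary assay.

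In fibroblasts, the area shift may partly reflect inhibited PAK acting as a scaffold and driving excess PI3K signalling. That's still on-target, but an analogue that also inhibits PI3K or blocks PAK recruitment could look misleadingly weak. This doesn't hold in every line, so add phospho-AKT and total AKT to those blots and see whether 10 µM LY294002 blunts your reference compound's effect, compared with LY294002 alone.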